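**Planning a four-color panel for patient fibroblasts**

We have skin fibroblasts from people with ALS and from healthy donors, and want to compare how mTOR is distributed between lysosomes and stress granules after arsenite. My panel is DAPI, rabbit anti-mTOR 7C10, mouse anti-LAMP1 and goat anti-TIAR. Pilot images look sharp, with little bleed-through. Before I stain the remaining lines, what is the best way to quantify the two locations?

**Accepted answer:** Add a second mTOR antibody before you scale up. 7C10 is good at showing lysosomal mTOR, but can miss the granule population altogether. You could get no granule enrichment in any donor and overlook a real difference. Even perfect loss of staining after knockdown wouldn't warn you of that.

Here is how I would set it up.

1. Keep your present panel for the lysosomal measurement.
2. Duplicate it on another coverslip, replacing 7C10 with an antibody known to label granule mTOR, such as Santa Cruz sc-1549-R. That one is rabbit too, hence the duplicate. If you can't source it, try candidates against different parts of mTOR on arsenite-treated fibroblasts.
3. Process both panels together for every donor, with and without arsenite.
4. Add an untreated and treated pair with Raptor in the mTOR channel. Arsenite can send Raptor from lysosomes to granules without removing the 7C10 signal, so don't label that signal "mTORC1." If Raptor lights up granules and your mTOR candidate doesn't, doubt the candidate.
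5. Segment LAMP1 and TIAR, then take each mask's mean intensity over that of the cytoplasm just around it. Don't pick objects by eye in the mTOR channel, since lysosomes can crowd beside the nucleus and pass for granules.
6. Compare patients with controls one antibody at a time. Dividing one antibody's signal by the other's won't yield a meaningful granule-to-lysosome split.
7. Knock down mTOR and confirm that both patterns fade, especially the granular one. You can also check that depleting RagA plus RagB spreads out the lysosomal signal.

Try all this in one healthy line first, starting with paraformaldehyde and Triton. The selectivity has only qualitative support, off-target binding is still conceivable, and your fibroblasts may behave differently.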